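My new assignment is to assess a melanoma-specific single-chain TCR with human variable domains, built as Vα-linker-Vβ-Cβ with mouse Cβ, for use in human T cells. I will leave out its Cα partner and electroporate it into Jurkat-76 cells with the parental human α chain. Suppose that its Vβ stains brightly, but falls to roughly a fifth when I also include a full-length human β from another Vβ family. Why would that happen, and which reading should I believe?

A lone α can bring this construct to the surface, and full-length human β can outcompete the construct for that α. A drop of this size fits. Why β wins is unsettled: human Cα may prefer human Cβ, or β may benefit from having no tethered Vα.

The bright sample tells me that the chains can pair, but not how often they will in T cells, where endogenous β probably competes too. I cannot treat the dim sample as clearance either, because hybrids that vanish under competition can still function in primary cells overexpressing parental α.

I need a CDR3α point mutant that reaches the surface with Cα but binds no multimer. Any binding restored by parental α then indicates Vα replacement, rather than mere borrowing of Cα. I will test that with and without β, then in primary T cells against a Cα background, measuring multimer binding and responses to pulsed peptide and processed antigen.

If β abolishes restored binding, I will keep the construct pending the primary-cell result. If hybrids persist, I will add a Vα-linker disulfide and retest.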